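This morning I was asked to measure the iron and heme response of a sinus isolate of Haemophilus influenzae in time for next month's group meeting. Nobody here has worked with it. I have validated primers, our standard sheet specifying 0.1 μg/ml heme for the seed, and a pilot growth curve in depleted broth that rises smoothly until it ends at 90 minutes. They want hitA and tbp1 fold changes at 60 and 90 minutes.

The pilot stops too soon to reassure me. A sensitive strain can look normal for about 90 minutes, slip only modestly afterward, and already have unusable RNA at its highest count. Presumably its heme stores give out ahead of its ability to form colonies. I need to see what happens after harvest, with a richer seed ready alongside.

First I'll grow seeds at 0.1, 1 and 2 μg/ml heme in brain heart infusion plus 10 μg/ml NAD, for two hours at 37°C, with three independent cultures each. They get one wash in phosphate-buffered saline with 0.1% gelatin, then go at about 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine but no added heme. I'll need matching replete flasks.

Plating will run every 30 minutes out to 150. I'm setting my rule now, before the deadline tempts me: if a seed condition shows a repeatable decline, both its harvests are suspect, and I move to more heme. Picking its healthiest-looking time point won't repair it.

Next I'll compare total RNA and target transcript yields between replicates, at 60 minutes as well as 90. This failure is only loosely described, so I can't assume any time is early enough.

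Then I'll restore iron and heme to part of each starved culture. I expect hitA, tbp1 and hxuC to be up severalfold or more before that and to come down afterward, while ompP2 stays put. For each sample, ΔCt is target Ct less gyrA Ct. Depleted ΔCt less replete ΔCt gives ΔΔCt, and I report 2^(−ΔΔCt).

I'll adopt the smallest heme dose with sustained counts, agreeing RNA and clear switching. If 0.1 passes, the standard sheet stands. If it takes 2, comparisons with our older strains must wait until they have been seeded the same way.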